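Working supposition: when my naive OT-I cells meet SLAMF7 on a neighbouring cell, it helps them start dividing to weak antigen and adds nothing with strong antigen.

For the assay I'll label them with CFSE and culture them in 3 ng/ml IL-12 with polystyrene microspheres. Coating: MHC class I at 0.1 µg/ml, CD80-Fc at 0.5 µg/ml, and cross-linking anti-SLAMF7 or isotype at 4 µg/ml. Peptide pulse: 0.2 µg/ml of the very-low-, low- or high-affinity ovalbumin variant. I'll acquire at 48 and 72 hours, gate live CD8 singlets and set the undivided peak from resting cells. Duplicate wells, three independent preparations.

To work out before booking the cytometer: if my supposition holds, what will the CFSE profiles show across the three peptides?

Let's draw three pairs of histograms, with the undivided peak on the right and each division halving CFSE. Help with starting division should move cells out of that peak.

First we ask whether antibody on a bead could do something that SLAMF7 on a neighbour doesn't. It could, since it binds tightly and clusters the receptor. That limits how far we could argue back from a positive result to natural contacts. Here, though, we are assuming the natural effect and predicting forwards. To overturn our prediction, cross-linking would have to give a different kind of signal, and an antibody presented on the same surface as antigen is more likely to change the effect's size.

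Could the isotype wells already have all the help they need? SLAMF7 binds itself, so T cells might supply it to each other, but naive cells express little when first meeting the beads. CD80 and IL-12 also help, but are unlikely to make weak peptides saturating. We should still have room for an increase.

So, if the supposition holds, we expect anti-SLAMF7 to give a smaller undivided peak and more cells in diluted peaks with the weak peptides. The gap should be clearest wherever isotype gives partial recruitment, probably with the low-affinity variant, and the very-low-affinity variant should gain too if it comes near threshold. With high-affinity peptide, both profiles should be extensively diluted and overlap. We should see early divisions at 48 hours and clearer separation at 72, best quantified as the fraction of starting cells that divided.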